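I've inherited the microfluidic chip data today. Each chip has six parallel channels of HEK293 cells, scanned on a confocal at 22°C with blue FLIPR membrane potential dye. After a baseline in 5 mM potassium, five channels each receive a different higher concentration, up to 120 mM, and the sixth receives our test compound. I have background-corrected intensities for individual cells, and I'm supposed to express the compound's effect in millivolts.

These signals arise because K⁺ depolarises cells and dye enters, so every calibration voltage is inferred. I'll regress ln(F/F0) on ln(K/5 mM) above 10 mM, allowing an intercept. The slope gives the apparent charge magnitude, |z|, and ΔV = (25.4 mV/|z|) × ln(F/F0).

This Nernst fit can land within about 10% of voltage clamp, but even HEK cells aren't reliably K⁺-dominated. I want |z| near 0.7. At 1 or above, I'd suspect underestimates, which borrowed Goldman permeabilities can produce. Well below 0.6, I could be overestimating at least twofold and need electrode measurements first.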